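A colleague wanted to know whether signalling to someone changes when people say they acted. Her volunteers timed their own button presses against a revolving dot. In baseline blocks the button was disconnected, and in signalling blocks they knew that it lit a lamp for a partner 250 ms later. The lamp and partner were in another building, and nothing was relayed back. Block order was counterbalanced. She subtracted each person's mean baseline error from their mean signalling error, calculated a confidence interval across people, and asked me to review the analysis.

A hasty verdict that any shift here could come from timing the wrong event would be mistaken. That problem arises when people experience both an action and its outcome, and sometimes give the clock position of the one they were not asked about. Their mean then moves toward that event by about the error rate times the delay. In such designs, each person's trials need to be fitted with a false-report mixture and compared with null and causal-inference models.

These volunteers, however, never saw the lamp or received any sign of its onset. In both kinds of block, the press was the only event they could time. There was no second clock reading to give by accident, so the mixture's second component would represent nothing.

Her analysis should go ahead as it stands. Take one difference between mean errors per person, inspect the differences for ordinary data problems, and report their average with its confidence interval or a paired t test. This answers her question of whether signalling changes the reported time of a press.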